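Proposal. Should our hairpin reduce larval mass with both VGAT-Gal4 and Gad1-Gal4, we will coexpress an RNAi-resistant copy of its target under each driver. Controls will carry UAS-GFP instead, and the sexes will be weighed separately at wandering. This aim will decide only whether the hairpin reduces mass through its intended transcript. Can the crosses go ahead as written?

Review. I paused over the use of genetic labels to pick out cells, since these can take in more types than advertised. A reporter whose brightness separates neutrophils from monocytes in healthy mice, for instance, confuses them in a Listeria-infected spleen.

Such mixing misleads when an effect is assigned to a cell type. These two drivers cover different, only partly GABA-positive larval populations, and VGAT-Gal4 also reaches the growth-regulating insulin-producing cells. A claim about GABAergic neurons would require testing and subtracting those cells, however normal insulin signalling appeared.

Your claim, however, concerns a transcript. The insulin-producing cells may well contribute, but whichever cells receive the hairpin also receive the resistant copy. Rescue would support on-target action wherever it occurs. Run the crosses as written, and compare each rescue with its UAS-GFP control.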